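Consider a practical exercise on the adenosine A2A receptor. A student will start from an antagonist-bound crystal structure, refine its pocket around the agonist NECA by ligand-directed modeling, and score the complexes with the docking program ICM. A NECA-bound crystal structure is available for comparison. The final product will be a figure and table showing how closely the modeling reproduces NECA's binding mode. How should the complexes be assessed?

Assess them by their agreement with the NECA-bound crystal, in the usual way.

The right measure follows from a model's purpose. When refined A2A or β2-adrenergic models are used in ICM to rank binders above presumed nonbinders, some with crystal-like poses perform worse than the starting crystal, and some with other poses perform better. Selecting a screening model therefore calls for sampling different contact patterns and testing any pose requirement on held-out compounds.

This student's product, however, is an account of how well one binding mode is reproduced. No library will be ranked. Crystal agreement is the very quantity of interest, and the procedure is straightforward.

1. Rank the complexes by their modeling scores before consulting the reference, so that the answer does not influence the prediction.
2. Superimpose each receptor on the NECA-bound structure, using the same transmembrane backbone atoms throughout.
3. Without refitting the ligand, measure the distance between each of its heavy atoms and the corresponding crystal atom.
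4. Square those distances, average them and take the square root. This is the root-mean-square deviation, and a value of about 2 Å or less conventionally counts as a reproduced pose.
5. List the hydrogen-bond, aromatic, hydrophobic and any ionic contacts by residue in both model and reference. Note which are recovered, which are missing and which are new.
6. Tabulate the deviation and contact recovery for the top-scoring complex. If another complex lies closer to the crystal, report it separately with its rank, since generating a correct pose and ranking it first are different achievements.
7. Draw the modeled and observed ligands overlaid, together with the surrounding side chains.

A flipped or displaced ligand counts as a miss in this exercise, however favorable its score. The student should accept the complexes that match the observed position and contacts as successful reproductions, and prepare the figure and table on that basis.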